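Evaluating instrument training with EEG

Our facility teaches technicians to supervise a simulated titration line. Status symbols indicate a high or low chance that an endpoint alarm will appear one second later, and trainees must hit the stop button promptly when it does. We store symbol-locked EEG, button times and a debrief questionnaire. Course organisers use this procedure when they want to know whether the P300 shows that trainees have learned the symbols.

Most people would start by subtracting the average low-chance P300 from the average high-chance P300. Keep that as a reference, but it can understate learning. Trainees who understand a symbol do not always get ready when they see it, and the enhancement may occur only when they do. Steps 3 and 4 are the essential tests.

1. Link symbols preceding correctly detected alarms to their button times. Separate early from late practice, and trainees who can state the rule from those who cannot, because pooling mixes different states of knowledge.

2. Average parieto-occipital voltage over 300–600 ms for the P300, and central voltage over 600–900 ms for the contingent negative variation, an index of preparation. End both before the alarm to exclude its response.

3. Pair each low-chance trial with the same trainee's nearest unused high-chance trial of similar button time. Calculate mean(high − low) amplitude at tolerances of 5, 10 and 15 ms. This shows what the symbol adds when behaviour is equal.

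4. Pair each trainee's fastest and slowest thirds of high-chance trials, and calculate mean(fast − slow) amplitude. This shows what varies with behaviour when the symbol is fixed. Unaware trainees serve as an alertness control.

5. Compare both with the reference, using confidence intervals grouped by trainee because one person's trials are related. Use cluster-based permutation tests to catch effects outside the windows.

6. Audit remaining time differences and pair counts, since matching requires overlapping times and overrepresents trainees who disregard symbols. Repeat without any cross-trainee pairs. Avoid individual grades, as low-chance alarms are scarce.

7. Report active use of the symbols if step 3 yields nothing and step 4 resembles the reference, and assess understanding by questionnaire. An effect surviving all tolerances supports sensitivity beyond speed. Neither outcome establishes causation, and a faint knowledge signal could be missed.

Published findings are inconsistent, so confirm the pattern on our simulator before advising organisers.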